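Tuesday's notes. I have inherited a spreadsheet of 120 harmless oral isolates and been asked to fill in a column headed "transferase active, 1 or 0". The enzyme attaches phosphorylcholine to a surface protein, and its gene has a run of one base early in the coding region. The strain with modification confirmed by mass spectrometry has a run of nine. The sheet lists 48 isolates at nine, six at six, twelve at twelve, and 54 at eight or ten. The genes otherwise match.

I can give the 48 reference matches a 1 and the 54 early frameshifts a 0. It is tempting to give the other eighteen a 1 because their frame is intact. But what do they actually encode? Six bases means one residue fewer, and twelve means one more. Nobody has shown that either protein works, and a single extra residue can be enough to stop a transferase. That concern rests on just one enzyme, so I cannot justify a 0 either.

I will leave those cells missing and add a separate frame column, with a note that function is unresolved. My interim prediction runs from 48/120 to 66/120, or 40% to 55%.

Each length needs its own test. I will request mass spectrometry on several independent isolates of each, with nine-base and frameshifted controls, and recheck the runs in those same cultures. Consistent modification earns a 1. Consistent absence earns a 0, provided the acceptor protein is there. If isolates sharing a length disagree, I will look elsewhere in the pathway.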